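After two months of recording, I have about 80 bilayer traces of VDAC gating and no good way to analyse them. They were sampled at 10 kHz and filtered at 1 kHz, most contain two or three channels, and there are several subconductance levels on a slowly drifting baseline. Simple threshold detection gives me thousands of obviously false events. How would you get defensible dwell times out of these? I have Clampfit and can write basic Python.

I'd correct the baseline, then idealise with a hidden Markov model, which is much less prone than thresholding to calling noise a transition. QuB does this, or you can use hmmlearn in Python, loading files with pyabf.

First subtract the drift in Clampfit, anchoring to stretches where all channels are open, since a running average would erase long closures. VDAC gating is mostly slow, so filter to about 200 Hz and downsample to 500 Hz, which also reduces the correlated noise that the model would mistake for events. Take starting levels from all-points histograms and use the fewest states that leave no steps in the residuals. Apply one minimum duration throughout, around 5 ms, merging shorter events into their neighbours.

With several channels, time at a current level isn't a single-channel dwell time. Fit rates with a multichannel model and missed-event correction in QuB, or report the all-open dwell time, whose mean multiplied by the channel count estimates the single-channel open time for identical, independent channels. Check this against any single-channel traces.

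Before processing all 80, add simulated events to your own baseline noise and measure false and missed detections. Confirm that doubling the cutoff preserves your conclusions, and treat each bilayer as one replicate. If the sublevels won't separate reliably, pool them as closed.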